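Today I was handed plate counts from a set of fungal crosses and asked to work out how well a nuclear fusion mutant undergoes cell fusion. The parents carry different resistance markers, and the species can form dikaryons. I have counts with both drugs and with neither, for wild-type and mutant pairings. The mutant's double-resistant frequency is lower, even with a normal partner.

These colonies arise when two cells fuse and their product then grows, so I am looking at two efficiencies multiplied together. If nuclei normally merge early here, even one mutant parent could reduce outgrowth severalfold, dikaryons notwithstanding. I need to see fusion itself. I will make one parent fluorescent and score signal transfer in about 100 joined pairs after 24 hours, then express both transfer and colony frequency relative to wild type. Reduced transfer would mean defective fusion. Normal transfer would suggest later loss, which I can check by following individual products.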